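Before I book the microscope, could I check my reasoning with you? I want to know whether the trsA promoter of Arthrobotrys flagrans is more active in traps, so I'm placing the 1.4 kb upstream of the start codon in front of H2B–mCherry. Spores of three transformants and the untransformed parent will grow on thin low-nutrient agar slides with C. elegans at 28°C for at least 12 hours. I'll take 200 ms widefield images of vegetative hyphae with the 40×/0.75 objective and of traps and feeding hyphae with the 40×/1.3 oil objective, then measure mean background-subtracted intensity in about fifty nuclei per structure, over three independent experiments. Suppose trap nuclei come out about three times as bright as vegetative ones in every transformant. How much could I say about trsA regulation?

Comparing nuclear brightness works as a promoter assay when each fluorophore gives the same signal wherever it is measured. Your two objectives share a magnification, but they collect different amounts of light. Collection scales roughly with the square of numerical aperture, and (1.3/0.75)² is 3.0, which is exactly the difference you are imagining. In widefield, the higher aperture can also deliver more excitation, pushing the ratio towards ninefold, depending on how the illumination fills the pupil. Transmission losses and imaging into watery agar with an oil lens can pull it down, so you cannot simply divide by a theoretical factor.

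Your controls would not expose this. The untransformed parent measures autofluorescence, background subtraction removes an offset but leaves the gain difference, and every transformant and experiment would repeat the same optical bias.

The reporter also assumes that nuclei in different structures retain it similarly. H2B–mCherry is stable, so it can accumulate in nuclei that have stopped dividing while being diluted in growing hyphae. That could contribute to a modest difference, although its size here is unknown, and the objectives are already enough to explain your whole result.

As planned, a threefold difference would give you no evidence that trsA is upregulated in traps. It is about what equal reporter levels would produce, and would show only that the fragment drives expression, provided the signal exceeds the parent's. Image all structures with the same objective, illumination and camera settings, avoiding saturation and ideally including traps and vegetative hyphae on the same slide. A constitutive promoter driving H2B–mCherry would control for accumulation. If the difference survives, you can say that this 1.4 kb fragment is more active in traps, and RT-qPCR of induced and uninduced cultures would test whether the native gene follows it.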